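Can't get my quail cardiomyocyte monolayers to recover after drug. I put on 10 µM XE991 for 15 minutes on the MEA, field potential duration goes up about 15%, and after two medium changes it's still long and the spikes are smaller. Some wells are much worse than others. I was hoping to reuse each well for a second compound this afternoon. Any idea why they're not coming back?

My best bet is that the XE991 is still there. Its block of KCNQ channels often reverses slowly and incompletely, so two medium changes may not be enough. It doesn't readily explain the smaller spikes or the uneven wells, though, so I suspect the washing has contributed too.

1. Residual block would leave the field potential long even in wells with good spikes. Try four or five gentle half-volume exchanges, then an hour or two in the incubator. Half changes only halve the drug each time, so more is better.

2. Medium changes shift temperature, pH and osmolality, and cooling alone prolongs the field potential. Use warm, gas-equilibrated medium and wait at least 30 minutes before recording. Compare durations at similar beat rates, or pace if you can.

3. Pipetting may have partly lifted the monolayer, which would best explain small spikes and a few particularly bad wells. Pipette slowly against the wall and keep the cells covered. Wells that have peeled won't recover today.

The quickest check is to inspect the worst wells under the microscope for lifted edges or gaps over the electrodes, then put a few untreated wells through the same washes. If those also deteriorate, handling is at least partly responsible. If they stay normal while intact treated wells remain long, it's the drug. Amplitude loss on only some electrodes also points to poor contact.

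For this afternoon, I'd put the second compound on fresh wells. Even after apparent recovery, leftover IKs block could exaggerate the effect of another repolarisation blocker. If you have no spares, feed the cells and retest tomorrow, accepting only wells whose duration and rate are back within about 5% of their own baselines, with stable spikes, and treat those results as exploratory.

Next time, give XE991 last and include vehicle wells. Adding it from a warm 10× solution, as a tenth of the final volume, also avoids a full medium change.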